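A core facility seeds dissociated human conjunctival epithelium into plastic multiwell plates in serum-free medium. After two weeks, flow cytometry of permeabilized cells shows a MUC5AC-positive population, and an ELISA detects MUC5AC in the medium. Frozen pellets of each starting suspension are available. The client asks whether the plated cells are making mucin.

Measure MUC5AC mRNA by RT-qPCR in the starting pellets and at one and two weeks. The need follows from how the signals arise. Transcript yields protein, protein waits in granules, and granules empty into the medium. Cytometry and ELISA read the last two stages, so both can stay positive after transcription ends. Antibodies may also recognize fragments. Therefore, blot the same time points for MUC5AC around 500 kDa and above, and track cellular and released mucin per unit cell protein, using equal collection periods. Continuing production requires all four measures to hold up.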